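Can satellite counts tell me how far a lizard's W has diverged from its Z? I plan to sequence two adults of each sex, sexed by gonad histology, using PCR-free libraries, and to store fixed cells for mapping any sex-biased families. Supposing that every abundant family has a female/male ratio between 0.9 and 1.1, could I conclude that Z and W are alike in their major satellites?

Similar profiles usually prompt a worry about wrongly sexed animals, but your histology covers that.

I would look instead at the step from how much there is overall to what lies in one place. Adding across locations erases the locations, and a large local change becomes a small fractional one when most of the material sits elsewhere.

Your counts add Z and W to all the autosomes. A conspicuous W block can be swamped by autosomal copies, and a family on the long arm of Z but the short arm of W may show no bias at all. You could call the chromosomes alike when a single hybridization would separate them. They may really be alike, but these ratios can't establish it.

Good sex-chromosome probes can score near 1, so map unbiased families too. I would reserve at least half the probes regardless of ratio, including the most abundant tandem families and some at roughly 0.1–0.25% of the genome. Use the rest for any biased families further down the catalogue, commonest first. Keep even rare ones with a ratio of 2 or more, or no male reads, as they may mark W alone, although a high score can also be an autosomal polymorphism. Compare arms and sites in several lizards of each sex, using a second marker in another color to orient the arms wherever both chromosomes light up.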